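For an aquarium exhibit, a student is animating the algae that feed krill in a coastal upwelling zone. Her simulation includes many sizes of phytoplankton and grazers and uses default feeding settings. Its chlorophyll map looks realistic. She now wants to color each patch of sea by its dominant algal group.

What would most people try first? They would plot the groups directly, trusting the chlorophyll match.

Why might that mislead? If all grazers stop feeding at the same food level, tiny algae can dominate and diatoms become scarcest, even with realistic chlorophyll.

What should she change? She should let each grazer feed only on preference-weighted total prey exceeding 0.012·V^0.27 mmol C/m³, where V is grazer volume in µm³. Small grazers then crop small algae while diatoms accumulate. Evidence is limited, so she should check group biomass against local samples.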